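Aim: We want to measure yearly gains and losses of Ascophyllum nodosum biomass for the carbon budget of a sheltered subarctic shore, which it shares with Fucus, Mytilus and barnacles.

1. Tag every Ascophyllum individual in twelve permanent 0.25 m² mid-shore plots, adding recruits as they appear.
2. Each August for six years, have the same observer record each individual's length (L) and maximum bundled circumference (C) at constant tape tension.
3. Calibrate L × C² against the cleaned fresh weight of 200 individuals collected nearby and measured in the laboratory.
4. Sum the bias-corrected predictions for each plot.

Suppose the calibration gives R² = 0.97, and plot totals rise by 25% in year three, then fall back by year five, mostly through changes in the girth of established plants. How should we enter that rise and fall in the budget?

Because circumference is squared, a 25% rise in predicted weight needs only about a 12% rise in girth. That could be real, since Ascophyllum can add and lose lateral branches with little change in length. But the tape measures everything inside the bundle, whereas the calibration predicts the weight of cleaned seaweed.

I can largely set aside changes in technique, given one observer and constant tension. Tagging shows that recruitment and deaths are not the main cause, and a fixed bias correction would not create a temporary peak. Sampling each August limits seasonal differences, although late shedding of receptacles in a cold year could contribute.

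The Mytilus worries me more. Young mussels can settle heavily among the fronds, grow there for a year or two, and then fall off or be eaten. Their shells would add bulk and hold the branches apart even under a taut tape. That could produce just this pattern, with established plants thickening and then thinning at much the same length. Epiphytic algae could do something similar. Beyond some load, extra girth might even accompany less Ascophyllum, as shading slows growth and added weight breaks branches.

An R² of 0.97 doesn't exclude this. It shows that the formula separates small plants from large ones in the laboratory sample, but cannot show that a given field girth holds the same amount of algal tissue every year. I am confident of that gap, though I cannot tell from the outline whether fouling actually caused the peak.

I would enter the rise and fall as an unresolved change in apparent standing stock, carried in the budget's uncertainty, and would not yet book it as carbon gained and lost. Since the work is still at the outline stage, I would add a small harvest beside the plots each August, measuring L and C on the shore before cleaning, then weighing the seaweed and its attached organisms separately. If clean weight per unit of L × C² holds steady through the peak, convert the change to carbon and enter it as real. If it drops, use each year's own calibration and enter only the change that remains.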